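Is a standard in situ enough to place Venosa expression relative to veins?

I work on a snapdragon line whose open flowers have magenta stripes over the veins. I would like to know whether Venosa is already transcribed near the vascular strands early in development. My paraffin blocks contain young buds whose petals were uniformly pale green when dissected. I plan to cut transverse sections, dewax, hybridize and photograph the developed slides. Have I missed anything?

Dewaxing straight away and imaging only at the end is the normal routine, and its weakness is that it can throw away a colour reference. Pigmented snapdragon petals can keep their magenta or yellow in wax and lose it during later processing. For a comparison with stripes, you would photograph each section before dewaxing.

Your petals were still uniformly green, however, so there were no stripes to record. You are comparing RNA with vascular strands, and both will be visible on the finished slide. Your plan is fine as written.

Cut as squarely across the veins as you can, and put the sense probe on adjacent sections. Include a probe known to work in young petals, so that a blank result can be interpreted. Develop sense and antisense slides for equal times. Identify strands by their anatomy, then score signal in the cells above them and in the cells midway between them, repeating this in several buds. Report the bud stage with your result, since the domain may change as the flower matures.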